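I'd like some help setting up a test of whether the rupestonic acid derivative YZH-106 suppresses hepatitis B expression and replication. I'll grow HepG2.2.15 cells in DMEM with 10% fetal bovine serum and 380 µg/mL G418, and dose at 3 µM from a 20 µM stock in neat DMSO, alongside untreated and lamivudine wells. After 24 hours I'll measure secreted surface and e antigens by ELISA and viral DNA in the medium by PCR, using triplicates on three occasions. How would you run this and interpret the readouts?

Let's start with the dilution. To reach 3 µM from 20 µM, we add 150 µL of stock per mL, giving 15% DMSO. These cells generally tolerate about 0.5%, so a day at 15% will severely injure or kill them. Antigen secretion would fall regardless of YZH-106, and neither untreated nor lamivudine wells control for that. Viral DNA could fall or even rise as dying cells release capsids and integrated sequences.

Next we consider timing. Lamivudine blocks reverse transcription, but particles already made continue to leave, so 24 hours may show little effect. It should also leave both antigens largely unchanged, because integrated viral DNA keeps supplying their transcripts.

As written, we would be measuring solvent toxicity. We should check whether the stock was meant to be 20 mM, and otherwise prepare at least 3 mM, giving 0.1% DMSO or less, matched in every well. We then run a dose series for about six days, replacing medium and drug every two days, measuring viability in parallel and removing free DNA with DNase before extraction. If antigens and DNA fall while viability holds, we have evidence of suppressed expression and virus production. If only DNA falls, we suspect a replication or release step. If everything falls with viability, we read it as toxicity.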